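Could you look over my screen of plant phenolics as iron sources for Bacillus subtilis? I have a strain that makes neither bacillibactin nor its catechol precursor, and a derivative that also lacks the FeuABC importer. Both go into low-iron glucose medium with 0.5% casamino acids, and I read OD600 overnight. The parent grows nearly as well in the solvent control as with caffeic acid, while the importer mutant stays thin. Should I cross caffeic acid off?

Keep it for now, because your solvent control may already contain an iron carrier. Casamino acids can supply catechol-like compounds that feed a parent through its catechol transporter, leaving little room for a test compound to help. The evidence comes from staphylococci, so whether FeuABC recognizes this material needs testing.

Grow both washed strains without phenolics, with and without casamino acids, each with and without 20 µM FeCl₃. Buffer near neutral pH, since acid from glucose can let ferrous iron uptake bypass the importer. Suspect a hidden carrier if the supplement favors the parent and iron closes the gap, then confirm by complementing the importer. A gap that survives iron suggests another defect.

Rescreen in unsupplemented medium. If yield is poor even with iron, add the lowest adequate amount of purified amino acids, covering auxotrophies, and repeat the check. For each strain, subtract blank-corrected OD without caffeic acid from that with it. Credit FeuABC if this gain shrinks in the mutant and returns with complementation.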